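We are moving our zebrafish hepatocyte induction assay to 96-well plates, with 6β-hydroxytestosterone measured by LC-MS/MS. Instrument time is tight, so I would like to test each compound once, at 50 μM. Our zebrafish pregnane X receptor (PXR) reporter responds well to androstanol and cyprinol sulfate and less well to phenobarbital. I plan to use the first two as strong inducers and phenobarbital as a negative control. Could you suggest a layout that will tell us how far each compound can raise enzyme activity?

A single 50 μM dose would make phenobarbital look nearly inactive, although it may be the best inducer of your three. Fish lack the constitutive androstane receptor, but phenobarbital still induces in zebrafish hepatocytes, with a half-maximal concentration (EC50) near 1 mM. At its maximum, expect roughly twice the activity that androstanol gives, and expect little from cyprinol sulfate. The reporter tells you roughly where to dose, but it can put the maxima in the wrong order.

1. Center a dilution series on each reporter EC50. Bracket about 20 μM for androstanol and take phenobarbital to about 3 mM. Include matched vehicle wells as your negative control.

2. Expose the cells for 48 hours, and check viability in sister wells, especially at the top doses.

3. Wash, add testosterone and express product formation per minute per milligram of protein. Resolve the hydroxytestosterone isomers chromatographically, because they share a mass and the 15α, 16α and 16β products are not expected to respond.

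4. Fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration and n is the Hill slope. Assign your labels from these hepatocyte maxima, and compare EC50 values with the reporter separately.

5. Measure ethoxyresorufin O-deethylase, a marker of the aryl hydrocarbon receptor, on a plate reader. If it stays flat while 6β-hydroxylation rises at concentrations that activate the reporter, PXR is the likely route.

6. Repeat the key doses with flurbiprofen 4-hydroxylation, since the order can depend on the substrate.

7. If the steroid or bile salt disappoints, measure how much remains in the medium or replenish it during exposure. Hepatocytes may clear these compounds faster than reporter cells do, though that explanation is untested.

The evidence behind these expectations is limited, so confirm the order in independent cell preparations before reducing the assay to single doses.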